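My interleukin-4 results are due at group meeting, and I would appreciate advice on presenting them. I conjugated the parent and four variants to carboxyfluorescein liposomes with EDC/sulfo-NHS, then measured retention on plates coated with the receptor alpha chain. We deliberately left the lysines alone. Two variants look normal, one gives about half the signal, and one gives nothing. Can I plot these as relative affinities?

Please label the plot as conjugate binding for now. Leaving lysines alone does not make the five reactions equivalent. Other changes probably influence how readily a protein reacts and which side ends up against the membrane, so even your blank variant might bind normally. Nobody knows how common that is.

The decisive experiment is to tether all five in the same way. Place an Avi-tag at the same end of each, clear of the receptor-binding surface. Treat 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours. Remove the leftover biotin thoroughly and check by gel shift that labeling is essentially complete.

Next, mix each protein with an aliquot of the same neutravidin liposomes, initially at around 1–4 nM per 1 µM lipid. Compare at one molar loading, no higher than where the signal peaks, and include wells with only blocker.

That gives you a fair comparison of avidity. For affinities, run the uncoupled proteins over the receptor by SPR or BLI.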